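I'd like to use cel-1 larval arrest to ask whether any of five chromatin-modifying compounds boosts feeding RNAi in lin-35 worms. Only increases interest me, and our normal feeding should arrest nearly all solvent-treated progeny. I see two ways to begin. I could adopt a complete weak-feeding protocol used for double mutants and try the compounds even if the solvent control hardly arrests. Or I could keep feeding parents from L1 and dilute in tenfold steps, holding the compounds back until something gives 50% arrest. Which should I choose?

I'll take the first route. The complete protocol leaves lin-35 at about 5% arrest, yet roughly half of lin-35; hpl-2 or lin-35 lin-61 progeny arrest. That separation is known for genetic enhancers, so I'll have to check how it holds with solvent and compounds. Still, I need no room below the baseline. Waiting for 50% could make me discard a useful condition, and tenfold steps might jump over the whole response.

I'll match cel-1 and vector cultures by OD600 and mix them 2:1 by volume before seeding. The worms will grow on OP50 at 20°C. First-day gravid adults will get the mixture for 24 hours, then go to fresh plates of the same food for a 4-hour lay. I'll remove them and keep the progeny at 20°C.

Every compound, and the solvent, needs its own vector-only plates. I'll score L2 arrest when the matching vector animals reach adulthood, so that a compound that merely slows growth doesn't pass as an enhancer. I'll include lin-35; hpl-2 with solvent as a positive control.

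I mustn't borrow just the ratio and keep our L1 start. Dilution probably accounts for some of the weakening, but the shorter, later feeding may account for much of it.

To learn what sets my baseline, I'll run solvent-treated lin-35 on 100%, 67% and 25% cel-1 and vector, all with adult feeding. If 100% is nearly complete and 67% is low, the curve is steep and any tuning should use fine steps between them. If both are high, I'll dilute more widely or shorten exposure. If 100% is low too, I'll feed the same undiluted food from L1. Near-complete arrest there points to the schedule, and failure on both means checking the clone and plates.

With the positive control clearly above lin-35, I'll test all five compounds at the low baseline.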